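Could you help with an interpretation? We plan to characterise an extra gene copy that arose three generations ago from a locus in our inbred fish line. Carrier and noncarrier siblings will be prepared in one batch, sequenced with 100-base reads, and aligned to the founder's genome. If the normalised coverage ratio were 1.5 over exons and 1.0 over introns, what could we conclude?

GC bias is the usual objection, but it should largely cancel between siblings prepared together.

The more interesting issue is that you would be treating unrecognised sequence as missing sequence. Matching methods overlook relatives that have changed enough. Old, complete duplicates can therefore show exon-only excess because their introns no longer align, and telling them from retrocopies calls for long reads, aligned both genomically and with a splice-aware tool.

Such divergence takes evolutionary time, however, and your copy is three generations old. Any introns in it would be virtually identical to the founder's and would raise coverage just as the exons do. Read the result as usual: 2 × 1.5 − 2 gives one extra copy, lacking introns, as expected of a retrocopy.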